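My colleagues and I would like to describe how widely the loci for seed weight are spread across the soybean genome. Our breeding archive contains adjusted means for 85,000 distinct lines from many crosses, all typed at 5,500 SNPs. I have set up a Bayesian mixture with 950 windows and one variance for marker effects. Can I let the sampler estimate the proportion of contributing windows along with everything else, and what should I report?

Yes, estimate the proportion directly, in a single analysis that uses your entire panel. What decides this is that you have around fifteen phenotyped lines for every marker.

My advice would differ if you had a few thousand lines and half a million SNPs. Such an excess of predictors can pull almost every window into the model, and you would then obtain the proportion from a sparser, evenly spread panel before fixing it for the final fit. Your windows average about six SNPs, with abundant records to constrain them, so there is no excess to remove.

Place a uniform prior on the proportion and refresh it at every cycle from Beta(1 + w, 951 − w), where w is the number of windows switched on. Stay with the one variance you have chosen, since freeing it for each window tends to stall the estimate. Use dispersed starting points, such as 0.04 and 0.4, and inspect the traces as you normally would. Once they have converged, pool the draws and give the mean, a 95% credible interval and the window size.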